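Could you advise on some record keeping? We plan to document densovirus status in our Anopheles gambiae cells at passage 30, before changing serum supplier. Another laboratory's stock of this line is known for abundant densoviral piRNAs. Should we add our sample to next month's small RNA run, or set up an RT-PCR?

The sequencing route scores a processed product, and such assays read zero whenever cells don't make that particular product. In Dictyostelium, for example, autophagy can cleave a two-colour reporter without releasing free GFP, so scoring that customary band misses real activity. Your equivalent of free GFP is viral small RNA, and its absence could get infected cells recorded as clean.

The other laboratory's piRNAs are no assurance. An infected stock can yield essentially no densoviral small RNAs while its sister stock makes them abundantly, so a blank library would leave your status undetermined. Set up the RT-PCR on your own cells, using random-primed cDNA from total RNA, two viral amplicons and a ribosomal protein control. Check that the amplicons agree before recording a result.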